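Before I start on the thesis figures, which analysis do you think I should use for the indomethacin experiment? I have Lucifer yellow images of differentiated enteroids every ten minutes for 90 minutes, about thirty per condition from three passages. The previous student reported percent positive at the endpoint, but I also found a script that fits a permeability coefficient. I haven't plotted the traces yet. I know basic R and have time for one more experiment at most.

Use the time course, but first plot background-corrected lumen-to-medium ratios, faceted by condition and passage. Healthy differentiated basal-out enteroids can pump Lucifer yellow into their lumens, probably through BCRP, so percent positive and the permeability script could both read backwards. This varies between cultures, so check your vehicle controls.

If their lumens brighten and stay bright, especially above 1, suspect transport and analyse retention: each ratio divided by its value when controls finish loading, often around 30 minutes. Count lumens that never load separately, since leakage or weak transport could explain them. Brightness without tracer is autofluorescence.

If controls stay dark, use each enteroid's area under the ratio curve, which captures both earlier and greater leakage. Keep percent positive as a secondary panel for comparison with the previous student's work. Smooth rises towards 1 would then justify the permeability script, provided you have lumen dimensions and the enteroids stay about the same size. Sudden jumps suggest ruptures, for which time to leak is more meaningful.

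Your independent sample size is three passages. Average the enteroids within each passage and condition, then fit lm(value ~ condition + passage) to those means, with both predictors as factors. With two conditions, this is a paired t-test. Show mean time courses, then individual areas or final retention coloured by passage with passage means overlaid, and report the effect with its confidence interval. Fix your exclusion rules before comparing groups.

Save the last experiment until you've seen the plots. If you lack no-tracer or EGTA/EDTA controls, include them in a full repeat. To trust retention, you need to see loaded lumens dim after excess EDTA. Otherwise, a fourth passage will help more than extra enteroids per passage.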